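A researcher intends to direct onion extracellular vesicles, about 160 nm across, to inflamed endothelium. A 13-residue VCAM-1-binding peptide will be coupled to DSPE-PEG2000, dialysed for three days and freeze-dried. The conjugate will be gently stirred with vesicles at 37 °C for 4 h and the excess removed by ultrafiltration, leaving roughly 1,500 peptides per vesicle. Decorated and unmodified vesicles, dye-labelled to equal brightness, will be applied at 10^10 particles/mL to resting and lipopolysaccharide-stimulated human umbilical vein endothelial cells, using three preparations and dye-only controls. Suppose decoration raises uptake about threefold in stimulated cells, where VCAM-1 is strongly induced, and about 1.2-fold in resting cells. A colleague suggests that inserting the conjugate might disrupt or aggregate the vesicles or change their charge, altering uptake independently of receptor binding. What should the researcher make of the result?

I first want to know how much this insertion would disturb a vesicle. A 160 nm sphere has about 80,000 nm² of surface, so 1,500 conjugates amount to roughly 1% of the outer-leaflet lipids. That is modest loading under mild conditions, and PEG generally discourages aggregation. Some shift in surface charge is plausible, but wholesale disruption is unlikely.

Could such changes give a threefold gain? Stickier or faster-settling particles should also enter resting cells more readily, yet those show only a 1.2-fold gain, some of which could reflect basal VCAM-1. Stimulation might increase endocytosis generally, but that would benefit unmodified vesicles too. The colleague's explanation needs a physical change that favours stimulated cells about 2.5-fold, which is possible but much less likely than binding to a strongly induced receptor. Equal brightness and dye-only controls also make a labelling artefact unlikely.

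I would read this as good evidence that decoration preferentially increases uptake by inflamed endothelial cells in culture, most probably through VCAM-1. Size and zeta-potential measurements would complete the characterisation, and receptor blocking or a scrambled peptide would confirm the mechanism, but the colleague's concern doesn't overturn the result.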